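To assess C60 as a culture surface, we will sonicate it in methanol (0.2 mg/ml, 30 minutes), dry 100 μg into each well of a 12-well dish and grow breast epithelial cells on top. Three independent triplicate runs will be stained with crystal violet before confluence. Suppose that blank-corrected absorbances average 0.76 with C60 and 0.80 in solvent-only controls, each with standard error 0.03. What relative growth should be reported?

The main thing to consider with your readout is whether the coating contributes colour, since C60 absorbs visible light and can retain some crystal violet. Provided your blanks are coated, cell-free wells taken through the same steps, that contribution is already subtracted. To conceal even a further 10% loss of growth, the leftover background would have to be about 0.08 absorbance units, which is unlikely with matched blanks and so little material.

Coverage is also worth a thought. C60 barely dissolves in methanol, so 100 μg will dry as particles with some plastic exposed between them. That means your result describes this deposit and not a continuous fullerene film, but it does not alter the comparison. Staining before confluence also means that the controls have not hit a ceiling that would let slower cultures catch up.

The ratio is 0.76/0.80, or 0.95. Treating the two errors as independent, its standard error is 0.95 times the square root of the sum of (0.03/0.76)² and (0.03/0.80)², which is about 0.05. If those errors come from the three run means, the 95% confidence interval is roughly 80–110%.

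Report growth on C60 as 95 ± 5% of the solvent-only control (mean ± standard error, three independent runs), measured as adherent biomass by crystal violet. The difference of 0.04 is about one standard error of the difference, so there is no detectable effect on growth at this loading, although a modest one is not excluded.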